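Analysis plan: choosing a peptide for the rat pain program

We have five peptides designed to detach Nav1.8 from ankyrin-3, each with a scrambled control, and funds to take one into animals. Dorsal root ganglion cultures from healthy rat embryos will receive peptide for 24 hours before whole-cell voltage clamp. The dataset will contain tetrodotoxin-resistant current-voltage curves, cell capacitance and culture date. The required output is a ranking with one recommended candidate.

A ranking taken from these cultures at rest could discard the best peptide and promote a toxic one or a direct blocker. Ankyrin displacement measurably lowers conductance only in sensitized or injured neurons, so we will amend data collection.

After peptide pretreatment, each coverslip will receive 250 µM 8-Br-cAMP for 30 minutes at 37°C, immediately before a short, fixed recording window. Smaller unstimulated groups will run alongside.

Ranking will proceed only if stimulation raises conductance in scrambled controls. Otherwise, the assay will be repeated without rejecting any candidate.

For each cell, we will calculate Gmax = Imax/(Vtest − Vrev) from peak current density, its test voltage and the sodium reversal potential. Candidates will be ranked by their reduction against stimulated scramble, with confidence intervals adjusted for culture and for five comparisons. Any reduction at rest will prompt checks for toxicity and direct block.

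Published support is limited, so a local pilot will set the sample size and minimum useful effect. Candidates that cannot be separated statistically will be retested before selection.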